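An inhibitor that disturbs two processes behind one measurement gives its known target the credit for both.

For example, stalled DNA replication forks can fold backwards and then be digested. When the nuclease inhibitor mirin makes folded forks more numerous, the gain is read as digestion prevented. But mirin also affects a competing restart pathway, possibly making more forks fold, so digestion can be overstated.

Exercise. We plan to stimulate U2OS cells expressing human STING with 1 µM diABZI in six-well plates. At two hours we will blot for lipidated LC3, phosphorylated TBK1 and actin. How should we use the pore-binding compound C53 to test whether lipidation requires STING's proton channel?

Solution. As with mirin, one compound must isolate one of two linked processes, and stopping both would inflate its target's share. Here the target is the channel, and the neighbour is STING's journey through the Golgi to the vesicles where most lipidation occurs.

C53 added with the agonist can trap STING in pre-Golgi puncta that still activate TBK1. Lost lipidation with preserved phosphorylation therefore doesn't establish channel dependence. Laboratories differ on this trapping, so check your cells.

Stain STING and GM130 at half-hour intervals after agonist alone. Add C53 when Golgi overlap peaks and LC3 puncta are still absent, at about 60 minutes, and leave it on until lysis. Include agonist-only, C53-only and simultaneous-addition wells, and confirm by confocal imaging that STING reaches and leaves the Golgi with delayed C53.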